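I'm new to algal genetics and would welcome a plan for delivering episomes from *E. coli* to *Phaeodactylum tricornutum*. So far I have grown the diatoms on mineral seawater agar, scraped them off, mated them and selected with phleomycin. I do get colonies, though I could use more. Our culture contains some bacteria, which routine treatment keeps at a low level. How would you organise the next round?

Most people raise recipients on mineral agar and save LB for mating, assuming that it would only feed contaminants. That forfeits about half the potential harvest, and the remaining cells give only about half as many exconjugants each. With bacteria under control, include LB from the start.

Pour ½×L1 plates with 1% agar and 5% LB for both growth and mating. Give the diatoms four days on them under lights at 18°C, confirm by microscopy that bacteria have not taken over, and suspend them at 5 × 10⁸ cells/mL.

Take 50 mL of donor at an OD600 of 0.8–1.0 and resuspend it in 600 µL SOC. Combine 200 µL of each partner, spread, and keep dark at 30°C for 90 minutes. After two days back under growth conditions, transfer to ½×L1 with 20 µg/mL phleomycin for 7–10 days, alongside a no-donor control.

The benefit has had little testing across strains, and its mechanism is unproven. On your first attempt, also mate an equal number of cells grown your old way.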